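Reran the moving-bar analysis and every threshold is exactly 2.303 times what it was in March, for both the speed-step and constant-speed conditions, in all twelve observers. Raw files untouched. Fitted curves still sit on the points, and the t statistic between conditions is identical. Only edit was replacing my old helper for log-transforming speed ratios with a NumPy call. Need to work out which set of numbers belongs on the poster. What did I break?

You changed the base of the logarithm. The factor 2.303 is ln(10), so your old helper used base 10, whereas np.log is the natural log. Every log speed ratio was multiplied by the same constant, which is why the curves still fit and the t statistic is identical. Switching to np.log10 will restore the March numbers.

Both sets describe the same thresholds in different units, so either is valid if labelled correctly. For the poster, I'd convert to percentage speed difference, which is easier to read and doesn't depend on the base. That's 100 * (np.power(10, x) - 1) for a March threshold and 100 * (np.exp(x) - 1) for a new one. For example, 0.050 in March is about 0.115 now, and both mean a 12.2% difference. Try that on one observer, and if the two agree, you've confirmed it.

The one thing to check is whether you've been calling the log thresholds Weber fractions, or just multiplying them by 100 to get percentages. A natural log ratio approximates the Weber fraction for small differences, but a base 10 ratio read that way is too small by a factor of at least 2.3. If the March values went into your abstract like that, use the properly converted ones on the poster. Your conclusion about the two conditions stands either way.

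Keep the statistics on the log values, and convert the means and the endpoints of the confidence intervals for plotting, so the error bars will be slightly asymmetric. Regenerate all the panels from one version of the script so that the two units don't get mixed.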